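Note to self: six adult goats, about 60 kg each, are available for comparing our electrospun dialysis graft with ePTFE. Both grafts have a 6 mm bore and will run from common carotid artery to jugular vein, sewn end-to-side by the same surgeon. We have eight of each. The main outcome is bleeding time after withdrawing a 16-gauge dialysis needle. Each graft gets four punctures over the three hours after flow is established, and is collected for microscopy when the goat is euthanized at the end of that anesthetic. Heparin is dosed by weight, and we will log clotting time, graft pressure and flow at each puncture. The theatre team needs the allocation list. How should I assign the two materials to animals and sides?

Six goats give me either three animals per material or six direct comparisons if each carries both. Clotting, blood pressure and heparin response could easily make bleeding times differ twofold between goats, and four punctures in one graft don't create four independent animals. Pairing should cancel much of that variation, and it uses six grafts of each kind, leaving two spares apiece.

Can one goat support two shunts? A 6 mm graft might carry around a litre per minute, so two would add about two litres to a resting cardiac output near five or six. That is a real load, but I expect a healthy animal to manage it for three hours. Heart failure from sustained high flow generally takes far longer. Carotid steal deserves thought in a goat, yet end-to-side joins preserve the arterial channel, and there is no recovery period. Any fall in systemic pressure reaches both grafts, and pressure and flow are already being logged.

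Could one material alter bleeding from the other? Each has only a few tens of square centimetres of luminal surface against roughly four litres of blood, so meaningful platelet depletion seems unlikely. Eight punctures losing even 20 mL each would remove only about 4% of blood volume.

Heparin changes faster. With a half-life of perhaps an hour or so, a forty-minute gap between implants could reduce its effect by a third. Always sewing and testing one material first could therefore masquerade as a material difference. Order needs balancing as well as side, although six animals cannot fill the four combinations equally.

I'll give every goat both materials, with ePTFE opposite the electrospun graft. Electrospun goes left and first in slots one and two, left and second in slot three, right and first in slot four, and right and second in slots five and six. Goats will be drawn randomly into those slots. As a precaution, each graft will be punctured at the same intervals from its own start of flow, and I'll analyse the results as six within-goat differences. I'm confident this is the best allocation, though six pairs could still miss a small effect.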